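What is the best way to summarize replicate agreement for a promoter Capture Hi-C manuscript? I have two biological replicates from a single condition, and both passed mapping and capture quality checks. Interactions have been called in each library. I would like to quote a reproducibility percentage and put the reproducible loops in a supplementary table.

Most people join the lists on bait and other-end fragment, which counts a loop as missing whenever its peak moves slightly. Such movement is routine, because each library holds only a sparse sample of ligation products. The resulting percentage also depends on software: expect less than 10% from ChiCMaxima, nearly 20% from CHiCAGO and up to about 50% from GOTHiC. The highest figure need not belong to the best loops.

After removing trans and bait-to-bait contacts, tabulate the gap between each call and the closest one sharing its bait in the opposite replicate. Use that distribution to set an allowed gap, trying 20 kb first. Quote both the exact percentage and the higher tolerant one, naming your caller and denominator. Put the tolerantly matched calls in your supplement, noting that they lack single-enhancer resolution. If you used CHiCAGO, produce that table by running the replicates jointly instead.

Reports from different groups are inconsistent, so confirm that nearby calls really share peaks in your quantile-normalized, smoothed bait profiles before submitting.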